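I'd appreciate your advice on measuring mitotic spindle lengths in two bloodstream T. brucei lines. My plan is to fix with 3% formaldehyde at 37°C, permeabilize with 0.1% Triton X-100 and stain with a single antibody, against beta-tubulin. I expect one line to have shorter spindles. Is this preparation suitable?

Yes, it is. Direct warm fixation causes trouble when the target is one of certain proteins beneath the VSG coat, which stay dark even with Triton. Those need cells chilled, pelleted, resuspended and fixed at 0°C. You are staining only tubulin in permeabilized cells, and it labels equally well either way. Fix both lines for the same time, include the Triton during blocking and primary incubation, and compare spindles at matching mitotic stages with identical imaging settings. Go ahead with your 37°C protocol.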